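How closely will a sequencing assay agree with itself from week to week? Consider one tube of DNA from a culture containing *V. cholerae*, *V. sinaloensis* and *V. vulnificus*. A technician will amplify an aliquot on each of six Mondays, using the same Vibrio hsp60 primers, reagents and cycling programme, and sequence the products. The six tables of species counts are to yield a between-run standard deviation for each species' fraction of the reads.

The usual calculation divides each species' reads by the total. Its flaw appears when that fraction is taken as a fraction of cells, since cultured mixtures give too many reads to *V. cholerae* and *V. vulnificus* and too few to *V. sinaloensis*.

To see whether that matters here, let c(i) be the cell share of species i, and e(i) its average relative yield of reads per cell for this extract and protocol. Its expected read share is

p(i) = c(i)e(i) / Σ c(j)e(j).

Run k returns r(i,k) = p(i) + d(i,k), where d is that run's departure from expectation.

All six runs use one DNA tube and one protocol, so they share p(i), whatever makes the yields unequal. Subtracting the six-run mean, m(i), cancels p(i) and leaves only variation between runs. Therefore

s(i) = √[Σ (r(i,k) − m(i))² / 5],

summed over the runs, is exactly the quantity requested. It requires no knowledge of c or e and makes no claim about cells.

Use the raw read fractions, and report m(i) and s(i) for each species.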